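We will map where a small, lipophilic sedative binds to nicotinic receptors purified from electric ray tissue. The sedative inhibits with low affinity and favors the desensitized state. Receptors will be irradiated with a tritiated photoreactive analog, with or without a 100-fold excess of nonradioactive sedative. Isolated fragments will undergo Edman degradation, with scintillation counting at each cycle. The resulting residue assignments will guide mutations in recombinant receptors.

Defining specific labeling as total counts minus counts with competitor could subtract away a true site. Whatever the detector, a weak sedative may fail to displace a tighter analog, or may bind beside it.

We will therefore retain every confident release peak and express incorporation per picomole of residue sequenced. Unsequenced stretches will count as untested. Incorporation will be measured at four concentrations spanning the analog's active range, and judged by whether it plateaus. Replicate competition will use the lowest concentration giving reliable counts.

Among residues labeled at low concentration, protected ones will lead. Reproducible, unprotected ones will remain unresolved and proceed when structural, simulation or functional evidence indicates a cavity. Residues with linear incorporation will come last.

Both compounds will be docked in the desensitized receptor, searching one or two helical turns around each assignment. Mutants of the cavity wall will be tested for normal gating and inhibition, and residual inhibition will reopen the unresolved group. Because support for this precaution is limited, any independently located site will serve as a check.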